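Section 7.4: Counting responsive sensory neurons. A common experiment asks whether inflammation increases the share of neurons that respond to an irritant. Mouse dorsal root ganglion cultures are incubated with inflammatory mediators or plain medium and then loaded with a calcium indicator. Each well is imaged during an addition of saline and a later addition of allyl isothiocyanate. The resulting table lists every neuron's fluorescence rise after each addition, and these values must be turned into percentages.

The usual first choice is a threshold three standard deviations above the mean saline response. Sensitized neurons, however, may respond to moving fluid, lifting that threshold until true irritant responses are missed. Calculate it for each well, but never let it exceed a fixed upper limit. Choose this limit beforehand, between the noise of pooled untreated saline recordings and unmistakable responses. Score the irritant against whichever value is lower. Then tally saline responders separately against the fixed limit, since a threshold built from their own signals would conceal them.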